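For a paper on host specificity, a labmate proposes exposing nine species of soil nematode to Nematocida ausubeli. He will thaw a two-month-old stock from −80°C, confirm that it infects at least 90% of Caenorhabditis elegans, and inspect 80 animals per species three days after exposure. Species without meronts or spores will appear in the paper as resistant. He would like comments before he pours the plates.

The 90% check cannot support the word “resistant”. Stock frozen for just one month can pass it easily and still infect no Oscheius tipulae, although fresh spores do infect that barely susceptible species. Any similarly marginal host among his nine could be mislabelled.

His best option is to extract spores from living cultures and plate them within two hours, sharing one preparation equally across all species. He should add a known susceptible O. tipulae strain beside C. elegans and spore-free plates, and reinspect negatives at 120 hours. Failure of either positive control means investigating strain, dose and extraction before believing any zero.

Were frozen stock unavoidable, he would first need to compare an aliquot of the intended age with fresh spores, at equal doses on replicate plates of both control hosts. Similar infection in both would justify trying it, with O. tipulae retained in every assay.

I would approve the survey with fresh spores and the added control, with negatives worded as no infection detected under the stated conditions.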